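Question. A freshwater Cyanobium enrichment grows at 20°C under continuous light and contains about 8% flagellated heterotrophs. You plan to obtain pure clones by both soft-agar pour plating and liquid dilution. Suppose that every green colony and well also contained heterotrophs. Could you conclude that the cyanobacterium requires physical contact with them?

Model answer. Both methods recover a pure clone only if a cell stays apart from its neighbours and survives without their chemistry. Mobile neighbours probably rejoin cells in a soft gel, while dependent cells that really are alone fail unseen. Here, the flagellated bacteria could invade colonies, and clean wells could stay blank. A need for chemical help would then be mistaken for a need for contact.

To distinguish these, try the membrane method used for marine picocyanobacteria, although it is unproven for this strain. Embed 100,000 live helper bacteria per mL in freshwater medium with 0.3% agarose, and overlay a 0.2 µm filter. Apply 10 µL spots averaging 1.25 cyanobacteria, and dry them completely to stop swimming. Colony counts matching that input would support single-cell origin. Colonies that prove free of heterotrophs by broth culture and DNA staining would show that contact is unnecessary.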